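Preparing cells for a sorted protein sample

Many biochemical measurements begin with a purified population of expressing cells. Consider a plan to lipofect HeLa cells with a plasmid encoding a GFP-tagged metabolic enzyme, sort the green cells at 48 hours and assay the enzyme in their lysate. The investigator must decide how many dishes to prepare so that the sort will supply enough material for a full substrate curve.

Multiplying the expected cell number by a percentage read from the monolayer can badly overestimate the harvest. In a sensitive line, fewer than half the cells may survive two days of lipofection, and those that detach escape inspection. The proper planning quantity is

Yield = total cells × viable fraction × positive fraction among viable cells.

Measure these terms by counting, dye exclusion and fluorescence after uniting the floating and adherent populations. Untransfected and solvent-matched dishes serve as controls.

Much of the loss is avoidable because it proceeds through caspase-dependent apoptosis. The broad caspase inhibitor Q-VD-OPh blocks most of that process and can raise the microscopically scored expressing fraction of HeLa about threefold, though mild transfections may gain less. It is unsuitable when the process under study depends on caspases.

For an ordinary enzyme preparation, add 20 µL of 50 mM stock in DMSO to each 10 mL of medium, giving 100 µM. Apply the complexes 20 minutes later and maintain the concentration until sorting. Set the number of dishes by dividing the cells required by the yield per protected dish, with an allowance for sorting losses.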